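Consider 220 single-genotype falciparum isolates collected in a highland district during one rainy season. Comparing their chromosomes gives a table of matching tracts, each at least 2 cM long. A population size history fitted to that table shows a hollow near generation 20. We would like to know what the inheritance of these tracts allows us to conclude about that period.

An ancestor g generations back implies 2g meioses, giving tracts averaging 100/(2g) cM. Generation 20 therefore suggests 2.5 cM. But IBDNe fits generations jointly, so accurately called tracts younger than 1.5 generations, averaging roughly 50 cM, can deepen that hollow. Raising the cutoff consequently spares them and sacrifices information about older generations.

Instead, delete them by age in a matched, smooth-history simulation and refit. Much of the hollow should fill, although labs disagree, so check yours. Real tracts cannot be dated so precisely, leaving the highland hollow a possible artifact.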